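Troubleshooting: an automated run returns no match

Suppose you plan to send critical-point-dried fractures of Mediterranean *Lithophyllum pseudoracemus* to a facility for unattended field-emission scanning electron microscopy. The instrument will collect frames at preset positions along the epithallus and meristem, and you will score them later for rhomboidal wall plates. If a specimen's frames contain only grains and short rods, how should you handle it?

The preset positions may have missed the tissue with recognisable plates. In air-dried fractures of this species and *L. racemus*, primary crystallites are regular rhomboids in the hypothallus, at the base, but irregular in the perithallus and often the epithallus of that very specimen. Collecting more frames along the same edge could simply repeat a false absence.

The pattern isn't established after critical-point drying, and laboratories differ in what they find, so build a check into the booking.

1. Choose a few identified specimens. On each fracture, have the operator set positions on walls between adjacent filaments in all three tissues, at identical magnification.

2. Strip tissue names and stage positions from the files. Score each frame for clear rhomboids, then restore the names and compare the proportions. This shows whether the contrast appears with your preparation.

3. Review the routine epithallial and meristem frames. Any specimen with clear rhomboids there needs no repeat.

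4. In doubtful frames, confirm the layer and orientation. The target is the outer layer lying parallel to the cell membrane. Radial rods belong further in, and plates also mimic rods when seen from the side, so ask for face-on views.

5. If shapes remain unclear, try positions in the hypothallus. Use an overview image to find prostrate cells growing across an old conceptacle, or reproductive chamber. This is secondary hypothallus. Request enough resolution for plates about 0.3–0.4 µm wide. The original basal layer is the fallback, and if neither is exposed, note that it could not be examined.

6. Keep scores from different tissues separate when comparing specimens, or a change of imaging position could pass for a taxonomic difference.

Enter plates as present wherever you see them clearly, with the tissue named, and queue the specimens that have only ambiguous surface frames for a targeted second run.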